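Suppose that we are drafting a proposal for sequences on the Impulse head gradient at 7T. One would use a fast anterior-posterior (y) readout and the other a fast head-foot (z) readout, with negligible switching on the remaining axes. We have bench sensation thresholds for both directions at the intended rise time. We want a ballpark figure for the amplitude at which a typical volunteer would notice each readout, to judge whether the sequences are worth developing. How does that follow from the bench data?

Start with how the data arise. Each volunteer has a personal threshold T and reports sensation when the amplitude G reaches it. The fraction responding at G is therefore the fraction with T ≤ G, which we approximate by

P(G) = 1 / (1 + exp(−(a + bG))).

Fit this to the yes-or-no responses, including those of people who never felt anything. Setting P = 0.5 gives the bench median, B = −a/b.

Now write the scanner median as S = kB. Using the bench value directly assumes that k is near 1. On the Impulse, that assumption fails for the left-right axis, which stimulates the face and has k near 0.6 at a 300 µs rise time. A limit for that axis needs measurements in the scanner.

These readouts use y and z, which mainly stimulate the shoulders, chest and hands. For them, bench and scanner roughly agree, although the scanner can be about a fifth lower. Hence S is roughly 0.8B to B, which is precise enough for a proposal. Use the bench medians, quote that range and proceed.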